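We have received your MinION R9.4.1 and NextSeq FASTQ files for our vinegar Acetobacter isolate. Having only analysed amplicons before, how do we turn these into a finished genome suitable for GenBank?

I would assemble the nanopore reads first, then polish with the NextSeq reads. Unlike amplicon analysis, you are joining overlapping reads, aiming for one circular contig per chromosome or plasmid. A Linux machine with 16 to 32 GB of RAM is enough, and the tools install through Bioconda. Galaxy offers most steps in a browser.

Trim the short reads with fastp, check the long reads with NanoPlot, and use Filtlong to drop those under 1 kb and the worst 5 to 10%. For a genome of 3 to 4 Mb, aim for at least 50x from each platform, or about 200 Mb.

Assemble with Flye using --nano-hq for Guppy 5 or later super-accuracy calls, otherwise --nano-raw, and check circularity in Bandage. Acetobacter often carries many insertion sequences and plasmids, so also run Plassembler to recover small plasmids. If the chromosome stays fragmented, try Autocycler, or Unicycler if long-read depth is below about 25x.

Polish once with Medaka, using the R9.4.1 model matching your basecaller (ask your provider). Set the starting positions with Dnaapler, then run Polypolish followed by Pypolca with --careful. Look for CheckM2 completeness above 95%, contamination below about 2%, and even coverage when you map both read sets back. Confirm the species against type strains with TYGS or average nucleotide identity, since 16S separates Acetobacter species poorly.

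Finally, register a BioProject and BioSample at NCBI, deposit the raw reads in SRA, and upload the FASTA through the Genome portal, identifying the chromosome, plasmids and circular sequences. Request PGAP annotation, which saves you formatting your own. Have the isolation source, date, location, coverage and software versions ready. If chromosome gaps remain, submit it as a draft and update it later.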